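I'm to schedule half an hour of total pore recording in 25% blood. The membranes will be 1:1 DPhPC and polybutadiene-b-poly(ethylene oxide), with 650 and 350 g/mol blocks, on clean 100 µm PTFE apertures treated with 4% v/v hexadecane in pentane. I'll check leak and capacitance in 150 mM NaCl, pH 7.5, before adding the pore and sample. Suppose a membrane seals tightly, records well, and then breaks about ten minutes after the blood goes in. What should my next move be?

I should simply make another one. The oil would be my suspect if I were carrying over a hexadecane/silicone pretreatment from lipid work, because this blend leaks with that mixture. But I'm using 4% hexadecane alone, which is the right preparation, and the membrane I'm imagining has already shown a good seal.

Even properly prepared, these hybrids give only up to about ten minutes in 25% blood. A break around then is expected, so it gives me no reason to hunt for silicone residue or reject the polymer.

Half an hour therefore means at least three membranes, and I should allow for more, since ten minutes is the upper end. I'll have spare films and sample aliquots ready.

For each replacement, I'll clean out the blood, apply one drop of the same solution, wait about two minutes, and form the bilayer from the 5 mg/mL blend. I'll confirm a leak below roughly 0.1 nS and a capacitance that rules out a plug. I'll book several short runs and keep the oil unchanged.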